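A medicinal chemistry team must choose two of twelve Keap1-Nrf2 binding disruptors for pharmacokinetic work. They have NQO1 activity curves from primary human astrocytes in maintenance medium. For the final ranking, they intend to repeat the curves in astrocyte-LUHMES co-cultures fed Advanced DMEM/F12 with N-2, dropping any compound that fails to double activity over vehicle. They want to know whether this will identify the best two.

A hasty ranking could discard all twelve compounds, including the good ones.

**1. Why could active compounds fail?**

This medium can drive astrocytic Nrf2 to an apparent ceiling. Keap1-directed compounds would then score about 1-fold over vehicle, and their order would reflect noise, however many replicates were run.

**2. What should precede the ranking?**

Culture astrocytes alone in maintenance medium, the planned medium and Neurobasal/B-27, matching the screen's density and timing. Apply vehicle or 10 nM CDDO-Me for about 30 hours, then read NQO1 within the linear range. Divide each vehicle value by the maintenance vehicle value, and each treated value by its own vehicle. A high first ratio with a second near 1 suggests saturation. Verify Nrf2 dependence using Nrf2 and non-targeting siRNAs.

**3. How can the team rescue the selection?**

They should change the base first, because the rise needs no cAMP, GDNF or neurons. Neurobasal/B-27 is the leading option, on thin evidence from astrocytes alone with 20 mM added KCl. They should rank compounds only after confirming differentiation and reference induction in co-culture.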